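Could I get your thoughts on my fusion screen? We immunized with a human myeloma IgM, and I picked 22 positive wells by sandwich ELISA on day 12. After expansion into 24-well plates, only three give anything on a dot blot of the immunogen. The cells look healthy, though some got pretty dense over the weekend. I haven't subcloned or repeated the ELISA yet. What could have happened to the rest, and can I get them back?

My best bet is that many of the 19 were never specific for your IgM. If you captured with polyclonal anti-human IgM and detected with anti-mouse Ig, they may simply secrete mouse IgM. Some capture sera bind it even after adsorption on mouse Ig, probably through shared mu chain epitopes. Day 12 positives can also reflect leftover antibody from unfused spleen cells, or binding to the capture antibody or blocker.

Others may have been overgrown by nonproducers. Fusion wells often hold several clones, young hybrids readily lose chromosomes, and nonsecretors tend to win in dense cultures while looking perfectly healthy.

You also changed assays, so they may not be lost at all. A dot blot can be less sensitive, and drying IgM onto nitrocellulose can spoil conformational epitopes.

Today, split all 22, freeze a vial of each, and repeat the original ELISA on spent supernatant. Test with and without human IgM, using medium and irrelevant mouse IgM as negatives, and immune serum at 1:1,000 and any saved day 12 supernatant as positives. Run a mouse Ig isotyping ELISA alongside.

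Wells that are positive only with human IgM are fine, and the blot missed them. Signal without it means captured mouse IgM, or reagent or plate binding. Test IgM secretors on directly coated immunogen, since real binders get captured too. No mouse Ig means you have lost secretion, while mouse Ig without binding suggests an irrelevant clone has taken over.

Subclone the three good ones now, plus any that prove specific, at 0.5 to 1 cell per well with feeders or cloning supplement. Do two rounds, freezing at each. Screen for IgG with an Fc gamma-specific conjugate, or protein G-HRP with F(ab')2 capture, since protein G binds intact capture IgG.

For the negatives, recovery depends on some specific producers surviving. If you still have the fusion plates, feed and retest the original wells, as they are your best chance. Otherwise, take the five or six with the strongest original signals, skipping those explained by irrelevant IgM, seed a plate or two each at 5 to 10 cells per well, screen at 10 to 14 days, and immediately clone any positives. If that finds nothing, I'd let them go and fuse another boosted mouse if you need more.

Before investing in the survivors, test them against an unrelated human IgM and IgG, including a matching light chain type, to separate idiotype, mu chain and light chain binders.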